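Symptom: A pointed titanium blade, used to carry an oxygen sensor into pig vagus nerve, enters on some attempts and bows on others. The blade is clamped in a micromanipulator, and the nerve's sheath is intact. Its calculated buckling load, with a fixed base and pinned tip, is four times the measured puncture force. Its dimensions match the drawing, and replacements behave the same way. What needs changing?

Cause: Even a sharp tip can skate on a curved sheath, and the nerve can roll, so pinning is unreliable.

Remedy: Recalculate the buckling load, π²EI/(KL)², with the fixed-free factor K = 2 instead of 0.7. Here EI is the smallest bending stiffness and L is the unsupported length. Your blade may carry only half the puncture force. Require the recalculated load to exceed that force, which takes about eight times the stiffness, or twice the thickness, that pinning suggests. Add your safety margin afterward, and confirm with repeated insertions into fresh nerve.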